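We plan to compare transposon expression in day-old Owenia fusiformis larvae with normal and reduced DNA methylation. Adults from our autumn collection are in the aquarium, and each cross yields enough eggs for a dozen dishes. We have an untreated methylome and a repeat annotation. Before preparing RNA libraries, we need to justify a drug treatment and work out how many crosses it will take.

First measure what several drugs actually remove, using three or more crosses with paired solvent controls. Include zebularine (10–100 µM) and GSK-3484862 (about 5 µM, unproven in annelids). Analogs trap enzymes on DNA, so damage can precede demethylation, and mammalian potency misleads. Keep the lowest reliably demethylating dose that spares gastrulation and patterning.

Each cross yields a control-minus-treated methylation difference. With mean d and standard deviation s, 80% power requires d ≈ 2.8s/√n, giving roughly n = 8(s/d)² + 2 crosses after small-sample correction. With zebularine, expect to lose only a few percent.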